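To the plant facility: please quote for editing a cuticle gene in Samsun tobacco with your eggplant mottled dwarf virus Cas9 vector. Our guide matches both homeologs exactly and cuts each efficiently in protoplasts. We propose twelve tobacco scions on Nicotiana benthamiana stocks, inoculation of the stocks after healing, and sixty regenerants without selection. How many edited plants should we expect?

Thank you for the request. A missed homeolog is the usual worry in tobacco, but your guide cuts both.

The forecast depends more on the indirect route, through another plant and then through culture. An active reagent can yield little if it occupies only part of a tissue and the untouched cells then supply most of the new growth.

Your scions should be good phloem sinks, but tobacco in that position reaches only around 15% indels, probably owing to limited infection. The edited fraction of regenerants is then about half the leaf figure, apparently because infected cells regenerate poorly. Expect perhaps four or five plants, although these estimates rest on few guides.

We recommend making Samsun the rootstock, which roughly triples editing. We would keep its side shoots, heal an N. benthamiana scion onto it for seven days, and inoculate two scion leaves. Rootstock leaves near 50% should give about fifteen edited plants from sixty. We will sequence the leaves first, divide your required number by half their editing frequency, and quote for that many regenerants plus a margin.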